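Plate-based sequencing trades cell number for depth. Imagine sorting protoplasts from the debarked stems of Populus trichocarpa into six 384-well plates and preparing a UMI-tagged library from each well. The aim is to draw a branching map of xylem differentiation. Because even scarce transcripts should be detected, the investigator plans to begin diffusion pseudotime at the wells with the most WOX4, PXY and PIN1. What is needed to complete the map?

Expression similarity shows which cells are neighbors, but direction comes from the identity assigned to the root. In poplar xylem, cells called early on these three markers may be ray parenchyma, and starting there would draw the ray branch from end to beginning. Deeper sequencing does not validate the label. Laboratories have reached different results on this swap, so test for it in the plates at hand.

Cluster the wells, and compare the proposed start with the rest for photosynthesis genes, meristem-initiation genes and the initial-cell marker ANT. Photosynthesis alone indicates putative rays. Strong meristem expression with little photosynthesis keeps the cluster as a candidate even without ANT, since debarked stems of this species yield few or no initials.

Where microdissection is available, sequence rays, vessels and fibers, and calculate Pearson correlations between each well's UMI counts and each reference's mean TPM. Name clusters where those correlations agree with the overlap in upregulated genes. Leave unresolved branches without arrows, and seek separate ray and axial origins where meristem-initiation genes peak.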